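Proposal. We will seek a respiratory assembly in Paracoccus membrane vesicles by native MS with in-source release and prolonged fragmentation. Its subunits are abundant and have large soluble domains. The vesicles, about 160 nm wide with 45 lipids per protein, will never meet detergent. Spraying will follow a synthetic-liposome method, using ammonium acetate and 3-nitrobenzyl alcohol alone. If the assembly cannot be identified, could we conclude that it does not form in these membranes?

Review. Most readers will fear that solubilisation breaks the assembly, but no detergent is used.

My concern is that a negative result would be interpreted using conditions established on a different sort of specimen. When a method has been tuned to one composition, its failures on another may reflect how the sample behaves during measurement. Those losses look just like true absence.

The method comes from liposomes with up to 1,000 lipids per protein, where dispersing lipid is probably the chief obstacle. Your membranes have about a twentieth as much, and vesicles this crowded are liable to aggregate. Nothing in the solution is there to stabilise them. An existing assembly might therefore give too brief a signal to identify, and be reported as missing.

Please select the supercharger by lipid-to-protein ratio. In protein-dense bacterial vesicles, plain glycerol supercharges enough for release and sustains long acquisitions, and fewer species appear without it. It hasn't been compared directly with stronger agents, and its benefit in your organism needs checking.

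Use 5% (v/v) glycerol in place of the nitrobenzyl alcohol, with 500 mM ammonium acetate and about 300 μg/mL protein. Include a glycerol-free control at identical settings, and look for additional resolved complexes and a spray that holds for 2,000 microscans. If the assembly is still missing under those conditions, report it as undetected.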